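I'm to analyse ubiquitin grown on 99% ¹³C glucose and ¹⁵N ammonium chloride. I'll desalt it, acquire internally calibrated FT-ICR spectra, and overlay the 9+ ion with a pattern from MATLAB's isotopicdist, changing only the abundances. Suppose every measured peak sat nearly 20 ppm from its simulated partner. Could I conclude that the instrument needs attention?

That would treat the prediction as exact, although I'd be running the software far from the conditions it was built for. A calculation can accept new inputs while keeping internal settings that suit only the old ones, and then be less accurate than the measurement.

My software expects natural abundance, and my protein is almost entirely heavy. I could end up servicing a healthy spectrometer.

Near full enrichment, isotopicdist can misplace protein peaks by over 15 ppm, probably because of its Fourier settings and monoisotopic reference. The evidence is thin and the direction unknown, so I can't subtract an offset. I'll recalculate with emass, which computes centroids directly. At 100% labeling, it should agree well within 1 ppm with the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. Only a mismatch that survives this would make me question the instrument.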